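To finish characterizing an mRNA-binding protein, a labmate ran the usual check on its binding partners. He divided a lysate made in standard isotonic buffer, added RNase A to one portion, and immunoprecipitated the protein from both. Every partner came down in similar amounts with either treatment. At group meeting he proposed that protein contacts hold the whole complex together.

His conclusion requires that the enzyme could reach any bridging RNA, and nothing here shows that it could. Some messenger ribonucleoproteins survive even 100 µg/mL RNase A at 150 mM NaCl, yet become sensitive in stronger salt. Tight packing is the likely explanation, although it is inferred and its generality is uncertain.

The repeat should have six samples, covering 150, 450 and 600 mM NaCl with and without 100 µg/mL RNase A. He should set the salt before adding enzyme, keep incubations and washes uniform, and normalize each partner band to recovered bait. Dividing the treated value by the untreated value at the same salt gives the fraction retained. Using the low-salt control for every digest would confuse salt disruption with RNA cleavage.

For each partner, the most informative pair is the saltiest one whose untreated sample still contains it. Release there reveals an RNA tether that his first attempt missed. Persistence across the series supports his proposal. Any partner that salt removes by itself needs an intermediate concentration and may remain unresolved.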